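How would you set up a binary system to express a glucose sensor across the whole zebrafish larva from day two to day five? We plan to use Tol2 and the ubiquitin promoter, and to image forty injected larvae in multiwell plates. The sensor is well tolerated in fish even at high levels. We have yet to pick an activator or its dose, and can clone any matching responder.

Many would fret about the sensor disturbing metabolism, but you already know that fish cope with plenty of it. The activator will be just as widespread and long-lasting, though, and is easily overlooked. Helper proteins tend to be chosen for familiarity or early signal, neither of which reveals what days of exposure will cost the animal.

Those criteria could well lead you to Gal4-VPR, and to empty wells. With your promoter and Tol2, 15 pg of that plasmid is lethal to essentially all embryos by day five. Exchange its DNA-binding domain for QF's and early activation is similar, yet most embryos live. Why is not known.

Build QF-VPR with a QUAS responder. Inject 1, 3, 7.5 and 15 pg of driver, each with 25 pg of transposase mRNA, into about 100 embryos spread over three clutches. On day five, find the fraction of those injected that are normal and bright enough to image. Divide forty by that and add a margin. Should the fraction be tiny at every dose, switch to a heat-shock promoter instead of scaling up.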